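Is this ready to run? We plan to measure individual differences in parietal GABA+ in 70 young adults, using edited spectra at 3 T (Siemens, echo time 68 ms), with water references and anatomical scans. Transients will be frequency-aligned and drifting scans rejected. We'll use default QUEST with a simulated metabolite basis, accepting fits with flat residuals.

Drift is the usual worry, but your alignment and rejection cover it. I'm more concerned that you dictate what the signal contains and then trust a close fit. Whatever a model omits tends to be credited to its adjustable terms. Fit a slipping polymer film as though it couldn't slip, and you get an excellent curve with too low a viscosity.

Your basis omits macromolecules, about half the 3.0 ppm peak, and an unrelated feature at 3.2 ppm. GABA probably broadens over both, inflating GABA+ and blurring the differences you want.

A flat residual can therefore mark the worse fit, so change your acceptance rule. Add a two-proton Gaussian at 3.0 ppm, 14 Hz wide, keep any baseline stiff, and report its sum with GABA. Plot the group-mean components and distrust any that cover 3.2 ppm. Then check that water-referenced estimates, without tissue correction, track grey matter fraction about as well as simple Gaussian peak fits do.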